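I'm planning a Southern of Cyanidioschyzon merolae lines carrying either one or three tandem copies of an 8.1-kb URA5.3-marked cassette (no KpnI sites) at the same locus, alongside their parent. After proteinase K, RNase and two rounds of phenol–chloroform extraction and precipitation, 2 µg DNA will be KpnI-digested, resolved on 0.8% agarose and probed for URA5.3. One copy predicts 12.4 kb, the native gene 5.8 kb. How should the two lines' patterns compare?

I'll start with the map. KpnI doesn't cut the cassette, so a tandem array stays on one fragment. One copy gives 12.4 kb, which leaves 4.3 kb of flanking DNA, and three copies should give 4.3 plus 24.3, or 28.6 kb.

Genomic Southerns were largely worked out on animal DNA, and they rely on that DNA being clean, cuttable and longer than the fragment sought. Many algae cause trouble because their walls demand harsh disruption and release polysaccharides that inhibit enzymes. Could partial digestion mimic an array here? C. merolae has no rigid wall and lyses readily, so I expect this cleanup to give digestible DNA, with the native band serving as a check in every lane. Its genome is only about 16.5 Mb, so 2 µg also provides ample target.

Next I wonder whether a 28.6-kb fragment will survive two extractions. Shearing would have to bring most molecules down to around that size or below to erase the band. Gently handled phenol preparations usually run to roughly 50 kb or more, so some signal may be lost, but the band should remain. The gel is more limiting, because 0.8% agarose compresses fragments above roughly 20 kb, and large fragments transfer less efficiently. That blurs three copies versus four, but leaves 28.6 kb well separated from 12.4 kb.

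I therefore expect both lines to show the native 5.8-kb band, which should be the parent's only band, assuming its URA5.3 locus isn't deleted. The single-copy line will add a band at 12.4 kb, and the three-copy line will instead add one at about 28.6 kb, near or just above a 23-kb marker, with no 8.1-kb repeat band. That upper band may be stronger, though not necessarily threefold. I'd mix by inversion, depurinate briefly before transfer, and distinguish the lines by band position.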